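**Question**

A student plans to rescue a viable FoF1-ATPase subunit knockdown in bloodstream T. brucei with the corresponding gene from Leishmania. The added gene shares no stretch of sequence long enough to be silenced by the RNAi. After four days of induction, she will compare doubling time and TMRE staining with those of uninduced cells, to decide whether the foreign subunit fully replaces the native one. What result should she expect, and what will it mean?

**Model answer**

Silencing of the rescue gene is the usual concern, but its sequence excludes that. The important feature is that complete restoration will be inferred from outcomes that require only slight activity. Once such an outcome reaches its limit, further activity adds nothing, so poor and perfect function look alike. Yeast with a weak splicing reporter illustrate this: they can grow on an amount of product that a blot barely detects.

Here the spliced product corresponds to working ATPase. Growth and TMRE staining can remain normal with less than a tenth of a subunit left. She should therefore expect apparent rescue, possibly even if the foreign protein does nothing, and could wrongly declare the subunits interchangeable.

She should measure sensitivity to carboxyatractyloside, an inhibitor of the ADP/ATP carrier that provides the enzyme with ATP. On limited evidence, severe depletion lowers this EC50 by an order of magnitude or more. Oligomycin offers only about twofold, leaving little room to resolve partial rescue. She should test the knockdown with and without the added gene, induced and uninduced, using ten threefold-spaced doses extending to millimolar levels and a resazurin readout. Rescue should shrink the EC50 shift towards none. Because shift size does not measure complex loss, she should confirm restored complexes on blue native immunoblots.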